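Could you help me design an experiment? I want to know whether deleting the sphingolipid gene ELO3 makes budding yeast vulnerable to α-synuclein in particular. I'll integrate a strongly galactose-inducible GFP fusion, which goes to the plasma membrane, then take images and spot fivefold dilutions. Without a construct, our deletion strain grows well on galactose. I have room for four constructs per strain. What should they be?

Most people would first ask whether the mutant is too sick for the assay, but its good growth on galactose answers that.

I'd think more about the sheer quantity you're sending to one surface. Bulk has consequences whatever it's made of, and unless a control supplies equal bulk, you'll attribute them to your favourite molecule. People who measure electrical resistance across gut cell layers meet this when they add live yeast. Even harmless species raise the reading, possibly just by settling there, and the layer looks better sealed.

Your bulk is protein arriving at the membrane, so a mutant that copes badly with all such arrivals would look selectively sensitive to α-synuclein. Indeed, in elo3Δ cells, ordinary GFP with a membrane anchor moves into puncta and becomes slightly toxic, while soluble GFP is unaffected. You need that anchored control to claim specificity.

Use α-synuclein, its binding-impaired A30P mutant, soluble GFP, and GFP with the last nine residues of Ras2 at its very C terminus. Keep the vector and promoter identical. Check in wild type that the anchored version is harmless, sits at the plasma membrane and is about as abundant as α-synuclein.

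Score puncta about six hours after induction and growth at three days, separately, because shared mislocalization needn't mean equal toxicity. Divide mutant by wild-type growth for each construct, and treat only α-synuclein's loss beyond anchored GFP's as potentially specific.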